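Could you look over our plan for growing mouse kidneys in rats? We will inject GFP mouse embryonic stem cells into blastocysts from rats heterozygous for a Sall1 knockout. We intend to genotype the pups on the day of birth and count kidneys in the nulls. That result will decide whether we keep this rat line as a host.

Find out whether rescued nulls reach birth before you let newborns decide the line's fate. With rat cells in Osr1-null mice, kidneys appear only above roughly 30–40% tail chimerism, and the strong chimeras do not get beyond E14.5. Those deaths may stem from heart defects associated with the rat cells, or partly from the host mutation. Late sampling there can hide real rescues. Your reversed species pair and different knockout might behave quite differently, so you need your own threshold and timing.

Collect a few litters when the early kidney is readily dissected, around E15.5 in the rat, and one or two near term. For every embryo, record whether it is alive, its host genotype and its kidney number. Measure tail GFP by flow cytometry, and count resorptions as well.

Plot kidney number against chimerism by age and genotype, keeping non-nulls as controls. If rescues appear early but only weak chimeras remain later, collect early and try explant culture. If all nulls are weak at both ages, obtain stronger chimeras before judging.

Keep the line through this pilot, and adopt scoring at birth only if rescued nulls survive.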